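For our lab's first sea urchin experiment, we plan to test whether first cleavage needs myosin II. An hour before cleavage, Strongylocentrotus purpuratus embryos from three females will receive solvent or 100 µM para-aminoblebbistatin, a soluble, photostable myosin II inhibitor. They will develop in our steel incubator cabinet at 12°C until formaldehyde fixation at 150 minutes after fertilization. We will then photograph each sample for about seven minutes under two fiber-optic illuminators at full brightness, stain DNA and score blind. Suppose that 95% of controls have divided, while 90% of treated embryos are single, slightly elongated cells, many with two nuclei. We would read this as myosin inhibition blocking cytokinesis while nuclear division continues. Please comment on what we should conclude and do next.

The bright lamps catch my eye first, because seven minutes at full power could warm a small sample, and I know this species tolerates heat poorly. Ordinary blebbistatin also becomes toxic and loses activity under blue light. But your embryos are already fixed when they reach the lamps, they develop inside a steel cabinet, and your derivative is photostable. Photography cannot change whether they divided.

Could the treated embryos simply be slow or sick? From general knowledge, first cleavage at 12°C comes at roughly two hours, so 150 minutes leaves only a modest margin. However, an embryo stalled before or early in mitosis would not have two nuclei. Many of yours have separated their chromosomes and formed two nuclei within one cell, by which stage a furrow should be evident. General delay explains that poorly, and slight elongation fits an attempted division.

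What about the other things touching the embryos? Solvent and formaldehyde reach the controls too, and 95% of those are scored as divided, so neither is enough to prevent or erase cleavage. Failed fertilization will not explain the difference, because the drug arrives well after fertilization and both groups come from the same females. The compound's color or weak fluorescence could add background, but would hardly create two discrete DNA-stained bodies or conceal a cell boundary.

An unrelated target at 100 µM remains possible, as with any single inhibitor. Still, broad poisoning would probably stop nuclear division as well, and failed furrowing with continued mitosis is just what losing the contractile ring's motor predicts. That possibility is too weak to justify enlarging this experiment.

I would be confident in your reading, provided that the pattern holds in each of the three females, which are your biological replicates. Run it as planned and report the divided and binucleate fractions for each. With the outcome you describe, conclude that the myosin II inhibitor blocks first cytokinesis while nuclear division continues, supporting a requirement for myosin II in cleavage.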